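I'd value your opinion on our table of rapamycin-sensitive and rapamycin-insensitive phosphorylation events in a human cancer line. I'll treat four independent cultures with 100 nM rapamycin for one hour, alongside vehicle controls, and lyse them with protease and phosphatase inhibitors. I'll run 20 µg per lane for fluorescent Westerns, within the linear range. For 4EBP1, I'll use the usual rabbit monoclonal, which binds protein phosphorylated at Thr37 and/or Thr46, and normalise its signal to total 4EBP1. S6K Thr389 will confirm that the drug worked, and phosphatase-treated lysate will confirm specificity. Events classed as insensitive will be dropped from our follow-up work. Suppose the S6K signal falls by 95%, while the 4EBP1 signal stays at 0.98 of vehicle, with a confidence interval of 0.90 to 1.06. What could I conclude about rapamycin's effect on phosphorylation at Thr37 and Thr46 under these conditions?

The 95% fall in S6K phosphorylation shows that rapamycin reached its target, and your interval is narrow enough to exclude a drop of much more than 10% in the 4EBP1 signal. Working in the linear range deals with saturation, normalising to total 4EBP1 deals with changes in abundance, and loss of signal after phosphatase treatment would show that binding requires phosphate. I would trust that the antibody's signal really is almost unchanged.

What does that signal count, though? The antibody binds 4EBP1 carrying phosphate at Thr37, at Thr46 or at both. A molecule that starts with both and loses one can therefore still be detected. If most molecules were doubly phosphorylated in vehicle, and rapamycin caused complete loss at Thr37 while sparing Thr46, the blot could still read close to 0.98. You could exclude that only if you knew that two phosphates gave proportionately more signal than one, and with sites just nine residues apart, you can't assume that two antibodies bind at once.

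These sites are commonly phosphorylated together in growing cells, so the conditions for that masking are realistic. Neither control addresses it, because S6K is a different substrate and phosphatase strips both sites. True resistance at both is quite plausible, since rapamycin inhibits mTORC1 incompletely and tends to spare its most efficient substrates. I think that is the likelier biology, but this measurement would add little to the case for either site individually. Entering both as insensitive could permanently remove a responsive event from your follow-up.

You can conclude that one hour of 100 nM rapamycin leaves the combined Thr37/Thr46 signal essentially unchanged in this line, consistent with a steady fraction of 4EBP1 carrying at least one of the two phosphates. Put that in the table as a single combined readout, and mark the individual sites as unresolved. Don't drop either on this evidence unless a method that distinguishes them, such as targeted mass spectrometry with site localisation, also finds no change.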